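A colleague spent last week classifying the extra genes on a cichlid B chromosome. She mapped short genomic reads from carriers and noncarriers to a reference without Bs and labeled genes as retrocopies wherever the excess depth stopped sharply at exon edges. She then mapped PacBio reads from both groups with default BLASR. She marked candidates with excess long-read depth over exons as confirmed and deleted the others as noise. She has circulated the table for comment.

Both the confirmations and the deletions need another look. Complete duplicates can show exon-only excess because short reads from their diverged introns fail to align. Sharp edges do not help, since conservation can change abruptly at splice sites. Meanwhile, default BLASR can miss reads from true retrocopies. Her filter could therefore keep complete genes and discard the very copies she wanted.

She should restore all candidates and inspect the introns in the long-read alignments. Carrier excess throughout a gene, with many more intronic than exonic variants, indicates a complete duplicate.

Next, she should run candidate reads, including clipped and unmapped ones, through a splice-aware aligner such as GMAP. Genomic reads passing straight from exon to exon support a retrocopy. This must be an additional pass, as it can lose most ordinary genomic reads.

Each call should fit all alignments and hold in other carriers, with the remainder labeled as amplified exons of unknown structure. Nobody should assume a rate for either error, because the evidence is limited. She needs to check gene by gene.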